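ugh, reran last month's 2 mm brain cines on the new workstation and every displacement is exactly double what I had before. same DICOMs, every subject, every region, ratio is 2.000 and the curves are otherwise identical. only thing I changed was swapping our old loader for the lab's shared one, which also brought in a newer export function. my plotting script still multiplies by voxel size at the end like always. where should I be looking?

You're most likely applying voxel size twice. With 2 mm voxels, a new export function that already writes millimetres, followed by your script's multiplication, gives exactly 2.000.

Look in the exporter for a multiplication by spacing, then compare one displacement just before export with the saved value. If it doubles there, remove the multiplication from your plotting script, and last month's numbers stand.

If it's already doubled before export, check whether the shared loader passes spacing to the tracker or resamples to 1 mm. The array dimensions will reveal resampling, in which case use the new spacing.

To confirm, shift an image by a quarter of an original voxel and check that the whole pipeline reports about 0.5 mm. Putting units in the exported variable names will help prevent a repeat.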